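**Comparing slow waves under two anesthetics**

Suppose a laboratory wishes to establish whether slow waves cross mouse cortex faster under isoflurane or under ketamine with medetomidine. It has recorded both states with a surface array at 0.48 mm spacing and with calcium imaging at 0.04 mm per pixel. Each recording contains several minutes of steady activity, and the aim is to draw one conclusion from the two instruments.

Downsample the imaging signals in stages to the array's spacing, and repeat wave detection at every stage. Suitable spacings here are 0.04, 0.08, 0.16, 0.24 and 0.48 mm. At each, group upward transitions into waves and convert their arrival times T to local speeds, v = 1/‖∇T‖. Calculate planarity as ‖Σu‖/Σ‖u‖, where u denotes phase optical-flow vectors at the transitions. Graph both against spacing for each anesthetic, along with wave count and interwave interval.

Accept a ranking only when it persists toward the fine end, and describe crossing curves as scale-dependent. Compare the instruments at 0.48 mm, and confirm the pattern with another transition detector.

Simply using one array for both states is insufficient. Coarse sampling lets gradients of different orientation cancel, so convoluted waves appear faster and more planar. The state with more fine structure receives the larger boost and may move into first place while looking perfectly orderly.

Evidence for outright reversal is limited and provides no general correction factor. Dose differences and slow calcium kinetics can also separate the instruments' estimates.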